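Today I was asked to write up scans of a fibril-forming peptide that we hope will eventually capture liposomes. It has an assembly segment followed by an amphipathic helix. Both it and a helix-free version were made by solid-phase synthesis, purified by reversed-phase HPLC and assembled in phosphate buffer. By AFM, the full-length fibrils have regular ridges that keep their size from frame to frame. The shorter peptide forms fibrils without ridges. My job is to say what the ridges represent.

Ridges like these arise when a repeating assembly lifts the tip at regular intervals. The tip senses shape, so I have to consider what material could be there.

Had this helix been expressed in bacteria, I would worry that it had collected membrane lipid and held it through purification. Such cargo can repeat along a filament and disappear when its binding helix is deleted. I would then assay both constructs for lipid before interpreting the difference.

These peptides, however, came from a synthesizer and went through HPLC into plain buffer. The liposome work has not started. There has been no source of lipid, so I have no reason to add extractions or detergent washes.

I will make the ordinary comparison, measuring ridge height and spacing across independent depositions and checking that the underlying fibrils look alike. I will allow for tip broadening when quoting widths. The write-up will describe the ridges as peptide structure that depends on the helix, most simply the helices projecting from the fibril core.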